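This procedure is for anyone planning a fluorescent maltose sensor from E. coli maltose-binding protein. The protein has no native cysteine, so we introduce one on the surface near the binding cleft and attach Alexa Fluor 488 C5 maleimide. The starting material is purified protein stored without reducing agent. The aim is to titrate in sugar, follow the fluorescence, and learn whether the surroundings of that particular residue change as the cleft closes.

Do not rely on TCEP followed by an overnight dye reaction. An engineered cysteine can form a disulfide dimer that remains after TCEP treatment, as it does in cytochrome b5 T70C, possibly owing to the treatment conditions. Overnight, excess maleimide labels amino groups even without a free thiol. The product can still report binding, so a good titration says nothing about which residue carries the dye.

1. Save an untreated aliquot. Dimerization varies with cysteine position, so each new construct needs its own comparison.
2. Reduce the rest with 10 mM DTT for 30 minutes at room temperature. This is the key step. DTT opens the b5 dimer that TCEP leaves behind, making it our starting choice for other proteins.
3. Desalt thoroughly, since leftover DTT consumes maleimide. Set aside a sample for the gel.
4. Immediately add a fivefold molar excess of dye, incubate for two hours at room temperature, and remove free dye. Label the cysteine-free parent in parallel. It should stay nearly unlabeled.
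5. While the reaction runs, compare the untreated and desalted samples on a nonreducing gel. Keep the batch only if essentially all the desalted protein is monomer. Check the product too, watching for a fluorescent band at twice the monomer mass.
6. If incorporation is poor, recheck reduction and DTT removal. Extra dye or time encourages amine labeling.
7. Digest the product with trypsin and analyze it by tandem mass spectrometry. Allow adducts of +698.099 and +716.110 Da on cysteine, lysine and the amino terminus. An average of one dye per protein does not identify the site.

Substitute TCEP only for a construct in which the gel shows that it works. Begin the maltose titrations once the map places the dye on the introduced cysteine alone.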